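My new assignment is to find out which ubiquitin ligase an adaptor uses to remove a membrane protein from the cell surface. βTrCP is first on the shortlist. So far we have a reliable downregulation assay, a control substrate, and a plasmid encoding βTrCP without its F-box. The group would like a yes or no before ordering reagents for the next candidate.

What would justify a no? The plasmid cannot, because a βTrCP-dependent target may stay suppressed however much I transfect, even while my control recovers. I need cells lacking both βTrCP1 and βTrCP2, plus separate add-backs, as the two may not be interchangeable. Dependence means downregulation fades in the knockout and returns with the relevant paralog. The difference between the normal adaptor and a ligase-binding mutant should disappear and reappear in step. If that difference survives the knockout, I must ask whether the mutation also disrupts binding to another partner.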